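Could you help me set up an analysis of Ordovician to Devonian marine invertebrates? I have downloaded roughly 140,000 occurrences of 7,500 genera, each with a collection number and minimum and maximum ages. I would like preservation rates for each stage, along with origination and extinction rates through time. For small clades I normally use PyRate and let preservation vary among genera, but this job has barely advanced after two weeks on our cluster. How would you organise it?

Switch to Gibbs sampling of origination and extinction times, and remove -mG, your usual option for preservation differences among genera. Together they can produce false convergence, probably through poor mixing. Every replicate may look stable while their preservation rates differ greatly. How often this happens, how far and in which direction are unknown, so it cannot be corrected later. Without -mG, expect Gibbs estimates to be almost identical to those from the default Metropolis-Hastings sampler.

1. Extend your download into the Cambrian and Carboniferous to limit edge effects.
2. Build ten age-randomised replicates. Within each, give all fossils from a collection the same drawn age.
3. Select the preservation model with -PPmodeltest. If preservation varies through time, put shifts at stage boundaries. Set -pP 1.5 0 so that the prior's rate is estimated from the data. This gamma prior is separate from -mG.
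4. Run each replicate with Gibbs sampling and no -mG for 10 million iterations, discarding 10% as burn-in. Extend until every effective sample size exceeds 200.
5. Before pooling anything, overlay the replicates' preservation rates stage by stage. Good diagnostics within one chain cannot replace this. Treat large gaps as suspected nonconvergence, and run independent chains on identical ages. If those also disagree, dating is not the explanation.
6. Analyse a manageable subset with both samplers, without -mG. Their preservation rates and origination and extinction times should fall along the one-to-one line.
7. Extract each replicate's mean times with -ginput and analyse them in LiteRate, because Gibbs sampling reduces the resolution of diversification rates. Begin with 200 million iterations, check convergence, and pool after burn-in.

Say in your paper that the model ignores preservation differences among genera. Matching samplers validate the computation without showing that this simplification is harmless. If those differences matter to your conclusions, try -mG under Metropolis-Hastings on smaller clades.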